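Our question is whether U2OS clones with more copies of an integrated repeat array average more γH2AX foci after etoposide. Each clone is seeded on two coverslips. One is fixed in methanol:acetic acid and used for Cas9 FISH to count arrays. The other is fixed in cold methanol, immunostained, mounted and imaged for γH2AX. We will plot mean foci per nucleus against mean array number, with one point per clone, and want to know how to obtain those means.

Start from what produces each count. A γH2AX spot requires the histone to be present when the antibody binds. Methanol:acetic acid extracts histones, so when one specimen must supply both foci and FISH signals, both antibody incubations have to be completed before the acid. That workaround has had mixed results across labs and needs checking against methanol-only counts wherever it is used.

Here the foci come from a coverslip that never meets acid. The acid-fixed coverslip supplies only a DNA measurement, and a plot of clone means does not require both signals from one cell. Histone extraction therefore affects neither axis, and the ordinary analysis is right.

Process the coverslips as planned. For each clone, divide total foci by the number of nuclei scored on the antibody coverslip, and total arrays by the number scored on the FISH coverslip. Begin with about 50 nuclei per coverslip per replicate, adjusting for variance. Keep imaging settings and thresholds constant across clones, include untreated controls, and plot the paired means with their uncertainty across replicates.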